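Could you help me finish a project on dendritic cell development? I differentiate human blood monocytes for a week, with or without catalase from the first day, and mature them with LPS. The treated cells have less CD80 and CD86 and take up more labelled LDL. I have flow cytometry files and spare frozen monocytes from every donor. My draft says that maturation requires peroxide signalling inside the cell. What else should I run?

Your catalase stays mostly outside the cells and is present for a week, which gives them time to adapt. Medium peroxide can fall by about a third while the intracellular oxidant signal rises by over half, apparently through increased production. Your phenotype could therefore reflect more oxidant inside.

First, confirm scavenging by assaying supernatants with Amplex UltraRed and peroxidase.

Second, stain cells from those cultures with CellROX. For each donor, calculate (treated median − treated unstained median) / (control median − control unstained median). A ratio above one does not mean the enzyme failed. Include an early sample, since LDL uptake can shift within a day.

Third, run the experiment that decides your conclusion. Culture cells with and without catalase, giving each arm vehicle, the NADPH oxidase inhibitor DPI, or the mitochondrial antioxidant MitoQ. Start around 10 µM DPI and 20 nM MitoQ, and titrate for lower CellROX with preserved viability. If suppressing oxidants reverses catalase's effect on CD86 or LDL uptake, increased intracellular oxidants are implicated. If it mimics or strengthens the effect, your draft gains support.

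Fourth, look for feedback by blocking LDL uptake with antibodies against LRP1 or the LDL receptor, then remeasuring oxidants and CD80/CD86. Lower oxidants with recovering markers would suggest that uptake helps sustain the state. Titrate in both arms, because 10–15 µg/mL can depress these markers in control cells.

Fifth, check specificity with glutathione peroxidase, whose effect may be weaker. Include inactivated catalase and test your stock for endotoxin.

The evidence for this response is limited, and compensation for peroxide loss is only a hypothesis, so let your own cultures decide. CellROX is not specific for H₂O₂, and DPI also inhibits mitochondrial flavoproteins. If the cells brighten, write "increased intracellular oxidant signal" without assigning a species or source.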